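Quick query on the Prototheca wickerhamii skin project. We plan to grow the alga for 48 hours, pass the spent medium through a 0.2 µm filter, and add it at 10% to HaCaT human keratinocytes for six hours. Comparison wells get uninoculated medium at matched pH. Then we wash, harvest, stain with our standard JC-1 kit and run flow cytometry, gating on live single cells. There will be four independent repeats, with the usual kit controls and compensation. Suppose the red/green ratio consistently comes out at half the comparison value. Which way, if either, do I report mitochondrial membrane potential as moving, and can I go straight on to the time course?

The two sets of wells differ in whether a tenth of their medium previously supported algal growth. Acidity is matched, and filtration removes algal cells that might otherwise take up dye or enter the gate. The spent medium will be depleted of nutrients, but with 90% fresh culture medium and only six hours of exposure, starvation is a poor explanation for a twofold change. Any effect of the algal broth itself is represented in the comparison wells.

The more serious question is whether something could shift the ratio without shifting potential. JC-1 forms red aggregates as it accumulates in polarised mitochondria, so reduced accumulation lowers red relative to green. A fluorescent or quenching algal product could imitate that, but Prototheca lacks chlorophyll, and the cells are washed before they meet the dye. Interference would require substantial retention of a product for which nothing here provides evidence. Altered dye efflux or loading is similarly conceivable, but there is no particular reason to suspect it with this treatment.

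Both arms undergo the same harvesting and staining, so handling stress should not create a consistent difference. Live singlet gating removes the obvious contribution from dead cells and clumps. Early apoptotic cells may remain, but their depolarisation would be real and would bear on mechanism rather than direction. A shared staining or compensation failure should be exposed by the kit's uncoupler control, and four independent repeats are reasonable for an effect this large.

The remaining limit is quantitative. Aggregation is nonlinear, so halving the ratio does not mean halving the voltage.

Report that P. wickerhamii conditioned medium decreases mitochondrial membrane potential in live HaCaT cells, as indicated by a roughly 50% lower JC-1 red/green ratio at six hours. I would be confident in that direction. Go straight on to the time course with the present design.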